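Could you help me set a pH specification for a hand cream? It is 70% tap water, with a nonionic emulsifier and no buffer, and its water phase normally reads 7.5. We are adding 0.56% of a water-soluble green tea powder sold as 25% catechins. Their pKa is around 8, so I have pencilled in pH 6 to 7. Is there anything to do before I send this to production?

Hold that specification, because your cream could end up near pH 4. Your estimate leaves out three quarters of the powder. Catechins keep best in acid, so suppliers have reason to add some, and a few percent could overwhelm tap water. Evidence for so large a drop is limited to one product, so test yours.

First, ask the supplier about acidulants, carriers and solution pH. Next, divide 0.56% by 0.70, which gives 0.8%, or about 8 g/L in the water. Dissolve your lot at that strength in your production water and measure the pH. Draft your range around this reading.

If your supply varies, make the same solution in distilled water. Provided it starts below pH 4.5, titrate it up to 4.5 with standard base. When the base needed exceeds your water's alkalinity, both in milliequivalents per litre, expect a pH below 4.5. Otherwise, expect a higher one.

Finally, confirm on the water phase of the finished cream at room temperature, beside a batch without the powder.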